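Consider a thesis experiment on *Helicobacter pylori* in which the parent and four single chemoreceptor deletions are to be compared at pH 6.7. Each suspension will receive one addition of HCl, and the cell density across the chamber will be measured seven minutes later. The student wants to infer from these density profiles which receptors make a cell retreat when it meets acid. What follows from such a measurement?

A density profile is the accumulated result of minutes of swimming in a changing chemical field. Retreat takes only seconds, so a late band need not report it. Indeed, cells lacking TlpB produce no band yet flee a point source, probably because the bulk addition acidifies the whole chamber before scoring.

To isolate retreat, we need a local source and an early count. Supply 100 mM HCl through a microinjection needle, starting at 30 hPa, and film at 30 frames per second. Let N(t) be the swimming tracks in a six-frame block and N₀ the mean before insertion. Then R(t) = N(t)/N₀ stays near one for unresponsive cells and falls most of the way to zero in about ten seconds for responders.

Next, if either of two receptors suffices, deleting one still lets R fall. Every single knockout in this species does escape, so combinations are required.

The student should therefore measure R in three to five movies each of the parent, ΔcheW, singles and doubles, and assign receptors from deletions that keep R high while the parent's falls.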